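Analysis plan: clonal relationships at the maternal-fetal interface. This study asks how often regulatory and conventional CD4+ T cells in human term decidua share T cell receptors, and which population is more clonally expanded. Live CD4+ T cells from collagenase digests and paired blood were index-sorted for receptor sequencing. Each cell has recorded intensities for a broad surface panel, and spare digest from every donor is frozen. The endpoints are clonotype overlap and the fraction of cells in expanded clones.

**Lineage assignment.** Both endpoints depend on cell labels, so we will first confirm that the index files include CD25, CD26 and CD127. Decidual Tregs will be defined as CD25-high CD26-low. Demanding low CD127 would omit some true Tregs, and counting those as conventional could create false overlap. Blood will be classified by CD25/CD127.

Decidual CD25-low/intermediate cells will count as conventional, with a narrow intervening band left unassigned. PD-1-high cells will remain included. Expression evidence suggests that those without FOXP3 are expanded effectors, so labelling them regulatory would credit their expansion to the wrong lineage.

**Validation.** Because results elsewhere are inconsistent, spare digest will receive the surface panel followed by intracellular FOXP3 and Helios. Thresholds will balance the proportion of gated cells expressing both proteins against the proportion of all such CD4+ cells recovered. CD127 gating will be assessed alongside.

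**Endpoints.** For each donor, we will report shared clonotypes divided by total distinct clonotypes, and each lineage's fraction of cells in clones of two or more. Surface gates only enrich, so overlap that contamination could explain will not be interpreted as common ancestry.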